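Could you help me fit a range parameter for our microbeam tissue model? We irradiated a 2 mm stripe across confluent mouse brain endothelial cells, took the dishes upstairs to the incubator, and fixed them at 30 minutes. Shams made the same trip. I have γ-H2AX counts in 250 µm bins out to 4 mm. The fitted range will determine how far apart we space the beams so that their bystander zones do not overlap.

Hold off on the fit, because the trip upstairs probably lowered your distant counts, which could lead you to space the beams too closely. Cells appear to regenerate the signal as they pass it along, using messengers such as ATP that collect just above the monolayer. Carrying likely dilutes those messengers more than it spreads their effect. Your shams had no radiation-induced signal to lose, so subtracting them restores nothing.

1. Repeat the exposure with one set kept warm and motionless until fixation and another taken upstairs. Give each its own shams, leave the medium unchanged, and fix both at 30 minutes.
2. For each bin, calculate 100 × positive nuclei / total nuclei and subtract the matching sham percentage.
3. Estimate the bias as stationary excess minus moved excess over a band chosen beforehand, such as 1.5–3 mm.
4. Fit your range to the stationary profile.

Evidence for the movement effect is thin, and no general factor can rescue the old counts. Before settling the spacing, add later stationary time points, since damage may peak hours after exposure.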